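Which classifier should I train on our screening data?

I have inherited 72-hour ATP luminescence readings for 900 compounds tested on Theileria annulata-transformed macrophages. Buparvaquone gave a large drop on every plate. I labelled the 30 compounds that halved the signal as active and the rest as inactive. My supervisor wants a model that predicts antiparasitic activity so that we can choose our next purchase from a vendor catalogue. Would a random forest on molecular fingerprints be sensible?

A model trained on those labels would learn to predict loss of bovine cell ATP. It would favour general poisons and could steer you away from whole families that reduce the parasite while sparing its host.

A compound can lower Theileria load about as far as buparvaquone does while the macrophages go on dividing for days. Possibly the remaining parasites suffice to drive growth, although that is unproven. Your control shows that ATP responds to buparvaquone, which does not validate it for other mechanisms. Because related compounds may share the same wrong label, even cross-validation could look excellent.

Fixing the labels matters far more than choosing the algorithm.

1. Mark antiparasitic activity as unknown for all 900, keeping ATP as a separate column.
2. Retest the library, starting at 10 µM for 48 hours, beside vehicle and 50 ng/mL buparvaquone. If you can afford only a subset, select it for chemical diversity without looking at ATP.
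3. Stain with DAPI and a parasite nuclear marker such as H3K18me1, preferably with a schizont surface marker too.
4. Record host numbers and parasite nuclei per host cell, covering at least 50 cells per condition in three experiments. Percent infected will not do, because a cell with a shrunken schizont still counts as infected.
5. Compute 1 − (treated nuclei per cell / vehicle nuclei per cell), and plot it against host count relative to vehicle.
6. Label compounds active when this reduction exceeds control variation, for example by lying three standard deviations from vehicle. Flag those with normal host counts as host-sparing, and test those that lower both counts on uninfected cells.
7. Confirm actives at lower doses and in a second infected line, checking by DAPI or surface staining that the parasite has really shrunk.

A random forest is then a reasonable baseline, trained only on imaged compounds. It will predict reduced load in culture, which falls short of cure. Evidence for host-sparing activity is limited to one chemical family, so only your own counts can show how many labels were wrong.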